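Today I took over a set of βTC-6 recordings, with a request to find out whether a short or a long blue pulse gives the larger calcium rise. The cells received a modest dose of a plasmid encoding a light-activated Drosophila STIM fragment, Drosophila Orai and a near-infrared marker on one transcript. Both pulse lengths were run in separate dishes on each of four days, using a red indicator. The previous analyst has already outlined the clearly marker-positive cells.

These traces arise when light exposes the STIM fragment, the fragment opens Orai, and incoming calcium brightens the dye. The signal therefore needs both actuator and channel, which makes me pause over the choice of clearly positive cells. Had the actuator been left to work with whatever Orai a β-cell line makes, the brighter cells might have been the poorer responders, and those outlines could have understated the effect.

However, this plasmid delivers fly Orai along with the fly actuator. A cell that makes more of one also makes more of its matching partner, so responses should depend little on brightness. I have no reason to redraw the outlines or request an expression series.

I will keep the existing cells, subtract background, and take F0 from the frames before the pulse. I will calculate (F − F0)/F0 over time and extract the peak within the same window for both conditions. Then I will average within dishes and report the long-minus-short difference, paired by day, with its confidence interval.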